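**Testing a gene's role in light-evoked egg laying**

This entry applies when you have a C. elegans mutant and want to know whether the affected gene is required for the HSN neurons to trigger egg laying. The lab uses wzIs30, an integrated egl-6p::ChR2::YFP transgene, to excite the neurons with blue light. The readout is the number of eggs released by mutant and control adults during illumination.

Always test animals with one copy of wzIs30. Some homozygotes develop abnormal HSNs, which should lower counts just as a signaling defect would. A homozygous control corrects for this only if the mutant is equally vulnerable, and you cannot assume that.

1. **Build and genotype four parents.** You need mutant and wild-type strains, each with two transgene copies and with none. Make all homozygous for lite-1(ce314), which removes blue-light avoidance, and lin-15(n765ts), which the transgene rescues.
2. **Cross transgenic mutant males to nontransgenic mutant hermaphrodites.** Their daughters remain homozygous mutant but inherit a single transgene copy, enough for a ready light response.
3. **Cross the wild-type pair in the same direction.** This gives controls with the same dose.
4. **Select fluorescent late L4 hermaphrodites.** Only the father supplies YFP, so this excludes self progeny.
5. **Feed all-trans retinal for 24 hours.** Keep siblings without it to reveal laying unrelated to channelrhodopsin.
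6. **Apply blue light for 60 seconds to about 20 animals per group.** Record counts, latency and the fraction not responding, since a mean can hide delays and failures.
7. **Inspect HSNs by YFP in every genotype, including rescue lines.** Cover cell bodies, processes and vulval synapses. If defects persist, low counts do not establish a purely signaling role.
8. **For a possible co-transmitter, add tph-1 single and double mutants by the same crosses.** Serotonin can mask another transmitter's contribution.
9. **Set up new matings for each experiment.** Selfing brings homozygotes back.

Do not substitute removal of egg-bloated homozygotes for the crosses. That can bias the sample when the mutation itself causes retention.

The frequency, mechanism and effect on counts of this damage have not been measured. Other transgenes may be harmless, so judge each by comparing neuronal morphology and baseline egg retention at one and two copies.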